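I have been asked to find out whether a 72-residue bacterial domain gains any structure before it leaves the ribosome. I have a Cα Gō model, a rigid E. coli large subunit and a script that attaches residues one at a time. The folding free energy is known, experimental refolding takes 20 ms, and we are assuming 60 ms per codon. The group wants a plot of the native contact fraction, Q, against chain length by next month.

The setting I most need to justify is the time between additions. I am tempted to shorten it, since hurrying seems able only to lower Q. But each residue needs room, which the chain makes by diffusing outward. If I outrun that movement, the chain can apparently bunch up and gain contacts, even if proper folding waits until release.

First, I will fit the contact energy to the measured folding free energy. Stronger contacts could trap partly folded chains in the tunnel.

Second, I need a starting value: simulated interval = real time per residue × (simulated refolding time / experimental refolding time). If my model refolds in 200 ns, that gives 60 ms × (200 ns / 20 ms) = 600 ns.

Third, I will release finished chains and time their escape. An interval far below that time is suspect, although this is only a rough screen.

Fourth comes the check that decides the matter. I will run my candidate and an interval ten times longer, with 40 independent trajectories each, and overlay mean Q with standard errors at every length. I will use the shortest interval that matches its slower profile. Any later speedup needs the same check, because one factor of ten can be enough to introduce bias.

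Fifth, if quicker growth raises Q, I will slow down. Crowding is an inference from thin evidence, so I will also count tunnel residues at equal length, pause growth to see whether the extra contacts decay, and see whether they disappear without the ribosome.

Sixth, I must check whether low Q just means too little time. I will prepare partly folded chains in the tunnel with stronger contacts, then restore the calibrated energy. Rapid melting would indicate that the structure is unstable there.

My interval will probably depend on this friction and geometry, and none of this establishes crowding in real ribosomes.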